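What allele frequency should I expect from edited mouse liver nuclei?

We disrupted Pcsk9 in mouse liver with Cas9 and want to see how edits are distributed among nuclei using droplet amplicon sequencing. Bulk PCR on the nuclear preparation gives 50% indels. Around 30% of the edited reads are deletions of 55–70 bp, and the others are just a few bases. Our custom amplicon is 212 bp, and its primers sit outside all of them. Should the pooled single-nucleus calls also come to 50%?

Best answer: Budget for about 35% until you have validated that amplicon. Having somewhere for the primers to bind does not ensure that an allele survives library preparation and calling. Droplet assays can lose a large part of the deletions longer than about 40 bp when the amplicon is short. Yours produce fragments of 142–157 bp, whereas panels are normally built around 190–295 bp.

Multiply bulk editing by the share of edits that are small: 0.50 × 0.70 = 0.35. That treats missed alleles as wild type. If your pipeline leaves them out, you get 0.35 / 0.85, or about 41%. Use the smaller number when deciding how many nuclei to collect.

The loss would also distort the distribution you care about, because a nucleus carrying a long deletion alongside a normal allele could look untouched.

This effect is thinly documented, and its size in liver nuclei is uncertain. Put one preparation through both assays and plot allele frequency against deletion length. If small indels agree while the 55–70 bp group shrinks, suspect detection. If that group is preserved, use 50%.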